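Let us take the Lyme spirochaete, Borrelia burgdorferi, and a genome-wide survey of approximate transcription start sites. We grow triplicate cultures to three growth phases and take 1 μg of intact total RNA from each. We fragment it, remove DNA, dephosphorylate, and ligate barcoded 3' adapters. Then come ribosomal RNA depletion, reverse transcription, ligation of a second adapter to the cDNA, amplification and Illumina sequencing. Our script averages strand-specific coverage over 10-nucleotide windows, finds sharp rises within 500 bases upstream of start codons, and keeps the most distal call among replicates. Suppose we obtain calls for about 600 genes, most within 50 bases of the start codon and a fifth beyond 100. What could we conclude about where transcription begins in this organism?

A sharp rise in coverage marks where many RNA molecules begin, so we should ask whether these ends come from initiation or from later cleavage. Our library cannot distinguish the two, and some calls will be processing sites. To overturn the overall pattern, however, most of these genes would need long leaders that were trimmed to just before the start codon, leaving too little precursor to give an upstream rise in any replicate. That is unlikely across hundreds of genes, especially as we keep the most distal call. Leaders of a few tens of bases are also ordinary in bacteria, and our 10-nucleotide windows are fine enough to separate them from those beyond 100.

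We can conclude that, for the roughly 600 genes with calls, transcription usually begins within about 50 bases of the start codon, leaving a short leader with room for a ribosome-binding site. About 120 genes appear to start more than 100 bases upstream, making them good candidates for long 5' untranslated regions with regulatory roles.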